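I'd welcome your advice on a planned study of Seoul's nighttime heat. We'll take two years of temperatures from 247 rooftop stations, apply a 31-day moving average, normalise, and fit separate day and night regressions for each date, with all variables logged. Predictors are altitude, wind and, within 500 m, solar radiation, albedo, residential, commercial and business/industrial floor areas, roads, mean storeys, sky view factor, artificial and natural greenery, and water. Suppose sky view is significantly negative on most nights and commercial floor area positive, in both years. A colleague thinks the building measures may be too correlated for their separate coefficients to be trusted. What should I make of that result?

Your colleague is right that floor area, storeys and sky view will overlap, and solar radiation may share some of the same geometry. However, collinearity widens standard errors without itself biasing coefficients. If the other predictors explained 80% of the variation in sky view, its standard error would be about 2.2 times larger, and your significance tests would already include that penalty. With 247 stations and about thirteen predictors, there is room for considerable overlap. Severe trouble would more likely appear as wide intervals and signs that change when a few stations are removed.

The repetition is less reassuring than it looks, though. Adjacent dates share 30 of their 31 days, and both years use the same sites, so a peculiar roof stays peculiar throughout. Agreement between years shows that the pattern survives different weather, but it cannot cancel errors tied to location.

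That makes it worth asking what else differs between the roofs. Random sensor offsets mostly add noise, whereas exhaust vents on commercial buildings could imitate neighbourhood warming. To explain your result, they would have to warm many sensors on most nights, and cooling exhaust should be strongly seasonal. Sensors in dense districts may also sit higher above the warm streets, but that would more likely weaken the sky view association than create it.

I would take the result as credible evidence that more enclosed and more commercial neighbourhoods are warmer at night, given the other predictors. Both signs make physical sense, through restricted longwave cooling and the release of stored and waste heat. Show your colleague the variance inflation factors and a refit without mean storeys, which I would expect to shift the sizes but preserve the signs. Report these as associations with rooftop air temperature, without treating each night as a separate confirmation.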